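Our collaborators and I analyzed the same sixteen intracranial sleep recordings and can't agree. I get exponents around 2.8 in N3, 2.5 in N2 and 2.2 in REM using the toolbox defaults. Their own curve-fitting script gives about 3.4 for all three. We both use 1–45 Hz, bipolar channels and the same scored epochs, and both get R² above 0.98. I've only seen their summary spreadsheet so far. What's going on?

My best bet is that they fit a knee and you don't. Assuming your toolbox is FOOOF/specparam, the default is a straight line in log-log space, whereas intracranial sleep spectra often bend within 1–45 Hz. A line averages the flat and steep portions, while a knee model reports the steeper slope above the bend. That exponent tends to be nearly the same in N2, N3 and REM, but the knee moves lower in N3, so your exponent rises while theirs stays put. Both can give excellent R².

Ask for their script and look at the equation. Meanwhile, refit with aperiodic_mode='knee'. If you get about 3.4 throughout, you have your explanation. Make knee frequency your main comparison across stages, converting to hertz with knee^(1/exponent).

If they also fit a line, swap one spectrum per stage and run both fitters on it. Continued disagreement points to peak removal, frequency weighting or fitting linear rather than log power. Check that 3.4 isn't a bound or starting value, too. Agreement points upstream, so match filters, window lengths and averaging.

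Choose the model together by overlaying the fits and inspecting residuals, where a broad arch indicates a missed knee. If the N3 knee falls too near 1 Hz to estimate, extend the range downward if filtering allows, or both fit a line over 25–45 Hz, though that is a separate, noisier measure that may order the stages differently. Your stage effect may be real but better described as a knee shift, so report knee frequency with both exponents.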